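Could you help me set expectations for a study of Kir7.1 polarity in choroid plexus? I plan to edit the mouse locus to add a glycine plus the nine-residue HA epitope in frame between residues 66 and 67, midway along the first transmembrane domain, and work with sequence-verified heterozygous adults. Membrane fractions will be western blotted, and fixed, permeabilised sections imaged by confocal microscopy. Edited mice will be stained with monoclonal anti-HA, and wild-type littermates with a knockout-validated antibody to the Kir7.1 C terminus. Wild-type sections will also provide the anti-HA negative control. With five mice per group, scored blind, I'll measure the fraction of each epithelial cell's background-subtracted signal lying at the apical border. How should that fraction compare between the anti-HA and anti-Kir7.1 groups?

Native Kir7.1 is concentrated at the apical membrane of choroid plexus epithelium. For HA to report that distribution, the tagged chain must enter the endoplasmic reticulum (ER) membrane, fold, form tetramers and pass quality control before being sorted.

The edited allele should be transcribed and translated normally, but trouble begins at membrane insertion. The added sequence, GYPYDVPDYA, places two aspartates and two prolines in the middle of a helix that must span the bilayer and pack against the pore. Ten extra residues also amount to nearly three helical turns. This is a large disruption, very likely to impair insertion or folding. Most tagged protein should be retained in the ER and degraded, and what remains will be visible after permeabilisation as intracellular staining. A band in the membrane fraction would not show successful delivery, because that fraction ordinarily includes ER.

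The normal allele is unlikely to rescue this. Wild-type subunits could carry some tagged ones to the surface, but matching the native distribution would require efficient assembly and export of a badly distorted subunit. Healthy heterozygotes could simply be relying on untagged channels, which anti-HA cannot see.

Detection adds a further bias. Any tag that did reach the apical membrane within the bilayer would be poorly accessible to antibody. Taking a fraction cancels overall brightness, but not selective loss from one compartment. If degradation leaves HA near background, the fraction becomes unreliable.

The apical fraction should therefore be markedly lower with anti-HA, with weak reticular or perinuclear staining, against strong apical anti-Kir7.1 staining in wild types. That difference would be an artefact of the tag. Before making mice, the epitope should be moved to a terminus or a tolerant extracellular loop position, and checked for channel current and surface delivery in polarised cells.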